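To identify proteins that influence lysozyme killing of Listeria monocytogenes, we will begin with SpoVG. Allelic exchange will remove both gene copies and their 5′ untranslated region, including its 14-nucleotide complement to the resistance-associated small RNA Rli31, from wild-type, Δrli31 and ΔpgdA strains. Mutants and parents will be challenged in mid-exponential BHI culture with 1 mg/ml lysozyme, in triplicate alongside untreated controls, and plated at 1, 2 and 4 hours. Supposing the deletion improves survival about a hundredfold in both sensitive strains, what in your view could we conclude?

Let's start at the DNA, where we remove two things: the SpoVG coding sequences and a leader that could pair with Rli31. If that leader normally soaks up Rli31, deleting it might free the small RNA and raise resistance without the protein being involved. But we see the same hundredfold rescue in Δrli31, where there is no Rli31 to free. Pairing could still contribute in ΔpgdA, but we would need two separate explanations for similar effects. The leader would otherwise need some independent function, for which we have no evidence, so loss of the protein is the better reading.

Next we follow the cells to the plate. A colony can come from one cell or a chain, so altered growth or chaining could shift the counts. The untreated cultures account for growth, and chaining would plausibly give a severalfold difference, well short of a hundredfold across a killing time course.

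We could conclude that deleting the spoVG locus strongly suppresses lysozyme sensitivity in both backgrounds, and that the rescue requires neither Rli31 nor PgdA. Most likely SpoVG normally acts, directly or indirectly, to reduce lysozyme resistance. Wild type may show little change because it already survives well. We would not have shown that Rli31 regulates SpoVG, or what changes in the cell envelope. Restoring sensitivity by expressing SpoVG from an unrelated leader would confirm the assignment to the protein.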